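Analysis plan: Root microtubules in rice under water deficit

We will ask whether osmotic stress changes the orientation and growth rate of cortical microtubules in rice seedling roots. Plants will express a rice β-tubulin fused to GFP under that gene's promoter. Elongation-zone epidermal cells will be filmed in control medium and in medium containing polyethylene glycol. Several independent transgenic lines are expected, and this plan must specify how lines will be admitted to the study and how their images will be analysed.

Lines will be admitted on the basis of root images. In Arabidopsis, wild-type GFP-TUB4 driven by its own promoter labels shoot arrays but is cytosolic in roots, and other GFP-tubulins can also incorporate poorly there. We will treat this as a risk in rice that leaf screening would miss.

1. We will first image unstressed elongation-zone cells in every line. A fusion giving clear filaments will be kept unchanged and will proceed to step 4.

2. Where filaments are missing, sibling roots will be stained with anti-tubulin antibody. Diffuse GFP with intact stained arrays will be read as poor incorporation, and scant GFP as an expression problem. Neither will be scored as microtubule loss.

3. Poor expression will prompt a review of the promoter and further lines. Poor incorporation will prompt a pilot with alanine at the position matching TUB4 Thr166. In Arabidopsis Columbia, this T166A change gives strong root labelling when N-terminally tagged TUB4 is expressed from its own promoter alongside the endogenous tubulins. It cannot be assumed to work in another species or isotype, so the rice variant will be imaged beside its parent fusion and kept only if it gives clear root filaments.

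4. Root elongation and twisting will be compared with untransformed plants in both media. Lines with altered growth will be excluded.

5. Microtubule growth rates will be validated against an independent marker, such as a tagged plus-end-binding protein, before they are reported.

6. Angles will be measured relative to the root axis, and growth rates will be taken from kymographs. Values will be averaged within each root, and treatments will be compared with line included as a blocking factor.

Live analysis will use only lines that pass these checks. If none qualifies, we will postpone the rate measurements and measure orientation in fixed, antibody-stained roots.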